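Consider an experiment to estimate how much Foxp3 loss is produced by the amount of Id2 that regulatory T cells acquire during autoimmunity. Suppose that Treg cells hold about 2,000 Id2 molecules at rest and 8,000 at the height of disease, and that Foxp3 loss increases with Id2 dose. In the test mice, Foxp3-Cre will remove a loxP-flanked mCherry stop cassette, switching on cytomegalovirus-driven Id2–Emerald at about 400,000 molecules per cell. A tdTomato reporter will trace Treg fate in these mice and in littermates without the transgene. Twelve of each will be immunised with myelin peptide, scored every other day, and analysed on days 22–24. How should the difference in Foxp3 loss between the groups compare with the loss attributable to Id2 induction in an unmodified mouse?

Start with where the Id2 comes from. An unmodified Treg cell goes from 2,000 to 8,000 molecules during disease, gaining 6,000. Your transgene adds about 400,000, which is roughly 67 times that gain and 50 times the natural peak. It also switches on when Foxp3 is first expressed, so cells carry it long before immunisation.

Could most of that protein be lost before it acts? Id2 turns over quickly, but your figure already describes the amount present. Some of the fusion may be misfolded, held in the cytoplasm or hindered by Emerald, yet about 98.5% would have to be inactive to match the natural increment. That is unlikely for a working fusion. The active protein then sequesters E proteins, and this step can saturate, so 67 times the dose need not give 67 times the loss. However, comparable effects would require the response to have nearly levelled off at natural concentrations, and you have no evidence for that. The excess may also bind partners that Id2 normally barely touches.

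Next, cells that lose Foxp3 keep both tdTomato and the transgene, because recombination is permanent. Any effect of Id2 on their growth or survival therefore enters your final percentage too. Finally, your littermates undergo the natural Id2 rise themselves, so the subtraction removes the very effect you want. You are comparing roughly 408,000 molecules with 8,000, whereas your question concerns 8,000 against 2,000.

Expect the group difference to overstate the loss attributable to natural induction, probably substantially, and by a factor you cannot recover by dividing by dose. It would show what a large Id2 excess can do. For your estimate, prevent the natural rise with an inducible, Treg-specific knockdown calibrated to hold Id2 near 2,000 molecules, and compare fate-traced Foxp3 loss with that in immunised controls.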